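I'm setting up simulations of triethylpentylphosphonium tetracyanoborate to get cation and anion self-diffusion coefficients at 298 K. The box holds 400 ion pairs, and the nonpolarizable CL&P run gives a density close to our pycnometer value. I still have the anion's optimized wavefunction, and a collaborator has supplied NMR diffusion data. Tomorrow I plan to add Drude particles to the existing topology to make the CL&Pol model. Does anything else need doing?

Yes, give the anion atomic dipole moment corrected Hirshfeld (ADCH) charges first. Conventional CHELPG charges can behave well without polarization, yet clump the anions and cut diffusion around four- to sevenfold with it. Run ADCH on your wavefunction in Multiwfn, average equivalent atoms, keep the total at −1, and enter the values before generating Drudes. Restrict Lennard-Jones well-depth scaling to cation–anion pairs, or diffusion will greatly overshoot. The evidence covers few liquids, so check your density and NMR values against the polarizable run, and confirm that close anion–anion contacts have not grown.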